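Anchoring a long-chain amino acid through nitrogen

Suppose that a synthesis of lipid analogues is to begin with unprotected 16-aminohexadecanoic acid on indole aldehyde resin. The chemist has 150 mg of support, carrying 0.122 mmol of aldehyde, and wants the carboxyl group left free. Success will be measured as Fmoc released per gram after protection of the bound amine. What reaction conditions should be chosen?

Conventional conditions fall short in two ways. Dichloromethane and THF are poor solvents for this compound, which instead requires acetic acid/methanol. Less obviously, trimethyl orthoformate is the inferior drying agent in that medium. Molecular sieves, though susceptible to acid, give approximately three times the loading. The difference has yet to be explained.

The resin is suspended in 5 mL of anhydrous methanol with 5 g of 3 Å sieves. The amino acid, 2.43 mmol, is dissolved fully in 7.5 mL of glacial acetic acid and added, and the vessel is shaken horizontally at 37 °C for 18 hours. The suspension is decanted, and its supernatant is reused to rinse resin from the sieves.

Sodium cyanoborohydride, 229 mg in 2.5 mL of anhydrous methanol, is then introduced, and stirring continues for 18 hours at room temperature. Hydrogen evolution and possible HCN formation demand a vented tube in a fume hood, with liquids treated as cyanide waste. Methanol washes remove the sieve dust before analysis.

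The higher loading repays the extra handling, so sieves should be used from the outset.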